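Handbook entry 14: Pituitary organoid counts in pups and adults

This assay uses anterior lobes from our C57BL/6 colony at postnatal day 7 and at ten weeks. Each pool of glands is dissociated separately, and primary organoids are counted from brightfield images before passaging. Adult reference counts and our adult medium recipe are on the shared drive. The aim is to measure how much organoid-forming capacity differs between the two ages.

1. **Prepare reduced medium alongside the complete recipe.** Add only RSPO1, EGF, SB202190 and cholera toxin to our supplemented base, at the usual doses. Complete medium suppresses pup cells and, used alone, makes the ages look alike.
2. **Put every pool into both media.** Seed 10,000 cells per dome from at least three pools per age. Splitting separates medium effects from differences in dissociation.
3. **Feed and count together.** Unequal growth time distorts yields.
4. **Check the adults.** Their counts should hold steady in reduced medium while pup counts rise sharply. An adult decline inflates the age ratio.
5. **Lead with the reduced-medium comparison.** Report both media, and fit age, medium and their interaction with pool as a random effect, because cultures share pools.
6. **Stain the starting cells for SOX2.** Also report organoids ÷ (cells seeded × SOX2-positive fraction), since stem cells are severalfold more frequent in pups.
7. **If step 4 fails, drop factors one at a time.** The recipe has little independent validation. Retest the required factors together at both ages.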